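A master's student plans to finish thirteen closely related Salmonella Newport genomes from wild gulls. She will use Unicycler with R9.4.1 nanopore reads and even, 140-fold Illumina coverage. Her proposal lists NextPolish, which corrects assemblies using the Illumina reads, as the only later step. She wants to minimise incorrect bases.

Question 1. What should she change?

She should run the nanopore-based polisher medaka once, with the model for her basecaller, and then run four rounds of NextPolish or POLCA. For Newport genomes assembled this way, her original route leaves a few dozen errors in the regions that can be scored. Placing medaka first reduces that severalfold.

Question 2. If the assembly looks much worse straight after medaka, should she go back?

No. A rise from tens of errors to around two thousand is normal in these genomes, and NextPolish reverses it. She should abandon medaka if she has to finish with Pilon or ntEdit, or without short-read polishing, because extra errors would then persist.

Question 3. Her bench mate asks, "But is it certain to work on your isolates?"

It will not guarantee perfect genomes, since even the best pipelines leave a few errors. However, her organism, assembler, read type and depth match the conditions in which the improvement is established. She should go ahead with all thirteen.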